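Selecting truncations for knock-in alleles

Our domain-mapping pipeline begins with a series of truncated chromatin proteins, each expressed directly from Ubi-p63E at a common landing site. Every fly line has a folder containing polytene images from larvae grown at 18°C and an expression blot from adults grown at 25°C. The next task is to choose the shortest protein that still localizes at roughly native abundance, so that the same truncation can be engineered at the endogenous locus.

1. Repeat the spreads for shortlisted lines at 25°C, beside a full-length control of equal copy number. The filed images may reflect more protein than the filed blots suggest. Contrary to the GAL4/UAS pattern, Ubi-p63E products can accumulate to higher levels at 18°C, and an excess can let a poor truncation pass.
2. Blot glands from both temperatures, matching the sex and stage imaged. The cold increase is documented only for MSL1 plus MSL2 at 86Fb, so no correction factor can be borrowed.
3. Include wild-type glands and twofold dilutions, and probe for partners too. These show the native level, the linear range and any rise in a stabilizing subunit.
4. Compute R as signal per loading control at 18°C divided by the same quantity at 25°C. Use independent rearings, because support for an increase requires a confidence interval for log R above zero.
5. Favor truncations that localize in material shown to have near-native abundance. A knock-in is unlikely to supply the surplus on which other candidates may depend.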